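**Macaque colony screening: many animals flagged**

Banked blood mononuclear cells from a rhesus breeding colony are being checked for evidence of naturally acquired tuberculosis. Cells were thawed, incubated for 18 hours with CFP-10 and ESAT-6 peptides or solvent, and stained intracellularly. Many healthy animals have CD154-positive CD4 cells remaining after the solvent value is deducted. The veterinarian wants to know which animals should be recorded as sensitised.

Base the record on cytokine-producing CD4 cells, and require both statistical significance and a threefold rise over the solvent well.

**Likely cause:** CD154 background can be high in thawed cells cultured overnight. Deducting it removes neither its noise nor non-specific activation during stimulation, so unsensitised animals can easily have a positive remainder. In people, this readout can flag many who are negative by interferon-gamma release assay (IGRA), while cytokines track sensitisation better.

**Procedure:**

1. Stain IFN-γ, TNF and IL-2 with CD154, using antibodies validated for rhesus cells. Review the uncorrected solvent frequency of every marker.
2. Count CD4 cells positive for at least one cytokine, including those that also express CD154. List cells with CD154 alone separately. This change of readout is the main fix.
3. Enter positive and total counts from each animal's paired wells into MIMOSA, a Bayesian mixture model. Alternatively, run one-sided Fisher's exact tests and apply Benjamini–Hochberg correction.
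4. Accept a response only if the false discovery rate is 0.01 or less and the peptide frequency is at least three times the solvent frequency. A background of 0.02% therefore requires at least 0.06%.
5. Restrict memory and activation profiling to animals that pass, since those proportions have no background correction.

**Verification:** The human evidence is limited and varies between laboratories, and it may not transfer to macaques. Process IGRA-positive and IGRA-negative animals of the same population identically, including samples from before and after conversion if any are banked. Confirm that the readout separates them. Solvent wells are no substitute, and mycobacterial lysate is too cross-reactive to confirm infection.

**If only CD154 was stained:** Record upregulation of unconfirmed specificity and obtain cytokine or IGRA results. The signal is not a proven artefact. Even the full procedure misses weak responses, so a negative call does not clear an animal.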